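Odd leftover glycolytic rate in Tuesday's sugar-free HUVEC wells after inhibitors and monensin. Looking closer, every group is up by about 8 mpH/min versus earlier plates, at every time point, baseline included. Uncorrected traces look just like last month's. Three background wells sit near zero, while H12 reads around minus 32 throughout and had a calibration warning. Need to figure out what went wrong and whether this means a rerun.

H12 is almost certainly skewing the background correction, so this should need only a reanalysis. Three blanks near zero and one at minus 32 average to minus 8, and subtracting that adds 8 mpH/min to every well at every time point. That matches the offset and explains why the uncorrected traces look normal. Given the calibration warning, the likeliest fault is a bad or poorly hydrated pH sensor at that position.

To recover the plate, I'll do the following:

- I'll save a copy of the original file, exclude H12 from the background group and recalculate. The other three blanks agree, so they are enough.
- I'll confirm that every group drops by about 8 mpH/min and lines up with earlier plates, and check that no sample wells had calibration warnings.
- I'll look at H12's oxygen trace too, in case it also shifted OCR and therefore the CO₂ correction.
- I'll re-export proton efflux, ATP rates and any ratios. Simple ECAR differences within a well cancel a constant offset, but absolute rates and fold changes don't.

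The leftover rate in the sugar-free wells should then disappear or return to its usual level. It probably stood out there because the true signal is so small. If a rise after monensin remains, H12 can't explain that part. These drugs can leave a floor of apparent glycolysis in sugar-free wells even on a good plate, so I'd report it as apparent capacity beside the glucose value. Its source is uncertain, but I could test for glycogen breakdown or a little glucose carryover on the next scheduled plate with an extra wash and a few wells given 50 mM 2-DG. A rerun is only worthwhile if the corrected values still disagree with earlier plates enough to change the conclusion.

I'll record the exclusion with the calibration warning as the reason. For future runs, I'll hydrate the cartridge overnight, check for bubbles under the sensors, and view all four background traces individually before accepting their average.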